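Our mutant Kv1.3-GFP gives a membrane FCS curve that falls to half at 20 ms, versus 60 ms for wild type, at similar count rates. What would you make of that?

First check whether more of the mutant is inside the cell. The focus reaches well into the cytoplasm, so channels in intracellular membranes can add a decay near 1 ms that is easily mistaken for blinking. If that supplies a third of the amplitude, the half time drops from 60 to about 20 ms with no change in surface mobility.

Fit both curves with slow 2D plus fast 3D diffusion, multiplied by a microsecond blinking term. An unchanged slow time with a larger fast fraction suggests intracellular channel or cleaved GFP, which a GFP blot can distinguish. To check, double the pinhole diameter, which lengthens diffusion times but barely affects blinking. Focusing slightly into the cell should also raise the fast fraction. Look for ER retention with an ER marker or surface staining.

If the slow time itself is shorter, the mutant does diffuse faster, most plausibly because it has lost a scaffold interaction or clusters less. Failed tetramerization alone is unlikely to explain it, since membrane diffusion depends weakly on size.

Then compare brightness per particle, which similar count rates don't establish. Dimmer, more numerous mutant particles support reduced clustering, while equal brightness favors lost tethering. Confirm across about 15 cells each, and add FRAP to see the immobile fraction.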